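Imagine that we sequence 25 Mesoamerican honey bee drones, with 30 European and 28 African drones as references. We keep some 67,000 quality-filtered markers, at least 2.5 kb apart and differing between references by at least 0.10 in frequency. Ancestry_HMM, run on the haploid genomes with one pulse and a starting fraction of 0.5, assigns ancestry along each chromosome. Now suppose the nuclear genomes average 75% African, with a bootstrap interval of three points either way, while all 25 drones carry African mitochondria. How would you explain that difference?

I start with how the two genomes travel. Mitochondria follow an unbroken line of queens. A drone's nuclear genome also comes from his mother, but she had a father, so it records matings throughout her ancestry. The two fractions need not agree.

Could sampling explain the gap? If African mitochondria were really at 75%, the chance of drawing 25 out of 25 would be about 0.0008 for independent colonies. Brothers share mitochondria, so sampling only a handful of colonies would weaken that, but nothing here suggests such sampling. With independent drones, I can put the mitochondrial frequency above roughly 89%, although I can't claim fixation.

I also wonder whether the 0.5 starting fraction pulls the nuclear estimate down, a bias the bootstrap would miss. It would need to be around 15 to 25 points to close the gap. Markers average one per 3 to 4 kb, and even with the honey bee's high recombination rate, a few decades of admixture should leave tracts of roughly 100 kb or more. Dozens of informative markers per tract, with no phasing errors in haploids, should largely outweigh the prior. I could believe a shift of a few points, but hardly twenty.

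So I read the difference as sex-biased gene flow during Africanization. African-derived queens spread north with their swarms and mated with drones from resident European colonies, gaining European nuclear DNA while keeping their mitochondria. As an illustration, one European mating followed by an African backcross gives 75% African nuclear ancestry with entirely African mitochondria. European maternal lines contributed little in return, probably because their colonies swarmed less and survived less well in the tropics, with nest usurpation perhaps adding to the loss. Selection on the mitochondria themselves isn't needed to explain the pattern.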